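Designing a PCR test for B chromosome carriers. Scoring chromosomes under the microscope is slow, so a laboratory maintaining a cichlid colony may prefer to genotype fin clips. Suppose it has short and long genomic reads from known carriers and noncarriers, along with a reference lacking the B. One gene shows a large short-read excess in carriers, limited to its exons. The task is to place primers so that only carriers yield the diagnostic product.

Primer placement depends on the structure of the extra copies. It is tempting to assume a retrocopy and put a primer across an exon-exon junction. However, complete duplicates give the same coverage when their introns are too divergent for short reads to align. The junction would then be absent, and carriers would test negative.

Begin by mapping long reads from both groups with a genomic aligner. Carrier excess throughout the gene, with many more variants in introns than exons, indicates a complete duplicate. In that case, build a consensus of the copy and place primers in its distinctive intronic sequence.

Do not discard a target that shows no long-read excess, since standard alignment can miss retrocopies. Realign candidate reads separately with a splice-aware program such as GMAP, including those that were clipped or unmapped. Directly joined exons justify a junction primer.

These mapping failures have been described in one fish group, and their frequency is unknown. Confirm the structure in several carriers, then validate the assay on karyotyped fish with an internal amplification control.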